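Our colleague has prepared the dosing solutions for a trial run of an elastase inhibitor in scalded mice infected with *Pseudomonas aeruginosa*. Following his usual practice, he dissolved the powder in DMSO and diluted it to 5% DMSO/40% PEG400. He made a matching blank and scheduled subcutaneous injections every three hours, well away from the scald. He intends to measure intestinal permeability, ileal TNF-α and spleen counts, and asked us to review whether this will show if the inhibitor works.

The matching blank is good practice, but this blank is likely to act as a treatment. PEG400 at 40% stops *Pseudomonas* growing in culture, and 5% DMSO slows it. Distance from the scald offers no assurance, because repeated injections of the mixture can reduce all three of his readouts. With the controls already partly protected, an effective inhibitor could look useless. Adding a saline arm would expose that problem without restoring the hidden drug effect, and diluting the solvents slightly may not remove it.

We recommend reformulating before any animals are dosed. He should stir the dry inhibitor into 10–20% w/v aqueous sulfobutylether-β-cyclodextrin, check pH and tonicity, sterile-filter it once clear, and verify content and stability. Evidence that substitutes are inactive is thin, so he should look for slowed growth of his strain at equal nutrient levels. Above all, he should pilot the new blank against the same volume of saline in scalded, infected mice on his three-hour schedule. If the difference is minor beside the expected benefit, he can proceed with both controls.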